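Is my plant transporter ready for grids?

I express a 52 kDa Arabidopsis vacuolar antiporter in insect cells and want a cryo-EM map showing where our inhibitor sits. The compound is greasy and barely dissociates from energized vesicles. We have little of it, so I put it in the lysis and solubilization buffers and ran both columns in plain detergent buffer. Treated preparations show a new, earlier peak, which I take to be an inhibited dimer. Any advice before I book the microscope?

Best answer: Your protein last met free inhibitor during solubilization. Slow release from energized vesicles need not carry over to lysate or detergent, so the site may be empty, whether the compound never bound or washed away. The purified transporter may nevertheless bind it without a gradient.

1. Most importantly, dose after purification. Start with 100 µM for two hours on ice, in molar excess over protein. A tight inhibitor loaded this way can survive one drug-free sizing run and concentration, which would spare your stock.

2. If you also want a weak substrate bound, add it last and leave it in. For small amines, try 1–10 mM for an hour on ice before freezing.

3. Judge early dosing separately, using size-exclusion traces from matched extractions with and without compound.

4. Identify the new peak, since a shift proves neither binding nor dimerization. Your transporter may have captured a host complex. Look for color and additional gel bands, and search mass spectrometry data against the insect host's proteome.

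5. If it is a homogeneous host complex, consider keeping it, because 52 kDa alone is hard to align. If early drug promotes it, dose during extraction to get the particle and again after purification to fill the pocket.

6. Freeze grids with and without the late addition, then compare pocket density and conformation. Begin the early-only interpretation from an empty, resting-state model, and build ligand only into convincing density.

7. Test any partner by colocalization and co-immunoprecipitation before calling it physiological, and compare with partner-free structures for distortion.

This advice rests on structural evidence from one truncated transporter in yeast, with late loading shown only in its host complex. Other labs report mixed results, and the concentrations are not established minima. Let your paired grids decide whether you can ever skip the late dose.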